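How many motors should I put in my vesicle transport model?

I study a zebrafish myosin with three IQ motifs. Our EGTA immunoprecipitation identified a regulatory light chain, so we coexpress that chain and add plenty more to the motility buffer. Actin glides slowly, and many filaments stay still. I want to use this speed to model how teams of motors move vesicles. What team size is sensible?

Check that speed before modeling it. Washing favors the tightest light chain and can remove calmodulin completely, even if it normally fills most of the neck. Your surplus regulatory chain could also be slowing the motor.

Repeat the immunoprecipitation in 1 mM calcium alongside 1 mM EGTA, with IQ-deleted controls. Regardless of the outcome, titrate calmodulin (0–10 µM) and regulatory chain into calcium-free gliding assays, individually and combined, since myosins differ. If calmodulin accelerates gliding and regulatory chain opposes it, drop the extra regulatory chain and model the speed measured at saturating calmodulin.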